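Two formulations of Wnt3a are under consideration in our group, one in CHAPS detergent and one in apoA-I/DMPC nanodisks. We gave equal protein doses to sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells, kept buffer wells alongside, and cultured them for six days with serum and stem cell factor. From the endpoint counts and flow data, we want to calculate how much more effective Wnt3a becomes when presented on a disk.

Each final count reflects baseline growth, the vehicle and the protein. Write the disk yield as B × n × w, where B is the buffer yield, n the nanodisk factor and w the added Wnt3a factor. Write the detergent yield likewise as B × s × v.

Dividing gives (n/s) × (w/v). You want w/v, so the direct comparison works only if the vehicles act equally.

Here, expect n to exceed one. Unloaded disks can boost total and absolute LSK counts with no detectable rise in β-catenin. HDL's inhibitory effect in vivo or with LDL present is no guide to these cultures. A better yield can thus appear without any improvement in Wnt3a activity.

Repeat with two more arms, unloaded disks and CHAPS alone, each matching its formulation in composition, dose and feeding. Then n = unloaded/buffer, and:

w/v = (Wnt3a disks/unloaded disks) ÷ (Wnt3a in CHAPS/CHAPS alone).

Evaluate this within each independent sort for viable totals and for LSK numbers (viable total × LSK fraction), keeping comparisons paired. Measure n every time, since the evidence is sparse and other media could change its direction.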